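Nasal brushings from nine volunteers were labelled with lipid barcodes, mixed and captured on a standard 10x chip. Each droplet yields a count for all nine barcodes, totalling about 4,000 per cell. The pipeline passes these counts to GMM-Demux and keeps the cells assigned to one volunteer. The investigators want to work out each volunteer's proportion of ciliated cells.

First reassign the cells with demux_tags or deMULTIplex2, because excess depth can make GMM-Demux discard singlets as doublets. To derive a check, note that doublets form at capture, at a rate D of about 0.8% per 1,000 recovered cells. With pool shares p, two cells carry the same barcode with probability Σp². Detectable doublets therefore total D × (1 − Σp²), regardless of depth. Before computing proportions, compare your calls with this figure. Look for shortfalls and unassigned cells too, since hashSolo and loosened hashedDrops can miss doublets, while default hashedDrops can reject good cells.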